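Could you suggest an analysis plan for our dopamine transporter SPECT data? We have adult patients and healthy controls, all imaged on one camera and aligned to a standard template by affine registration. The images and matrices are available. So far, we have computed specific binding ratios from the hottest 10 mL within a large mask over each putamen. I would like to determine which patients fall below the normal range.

First, replace the constant 10 mL with **10 mL × DET^0.6**, dividing by voxel volume and rounding to get your count. DET is each native-to-template affine's absolute determinant, in physical units, and must be larger for smaller heads.

This matters because the striatum scales only as roughly the 0.4 power of intracranial volume. Registration overenlarges it in small-headed people, so a constant sample captures only peak uptake and can make affected patients look healthy.

Recalculate everyone, then set the normal range afresh. Plot control ratios against DET to verify the benefit on your camera, expecting a flatter but still positive trend.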